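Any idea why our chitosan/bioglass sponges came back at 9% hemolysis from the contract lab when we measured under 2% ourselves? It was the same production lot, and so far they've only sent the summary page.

My best bet is that the two labs ran different tests. Sponges are very sensitive to how the dose is defined, since dosing by dry mass or by outer area can put very different amounts in the tube, and they soak up much of the liquid. Direct contact can also read well above an extract, because chitosan binds red cells and can damage their membranes. Time may matter too, as the glass keeps reacting with the liquid and a short incubation can miss later lysis. Ask for the full method, raw absorbances, controls and photos, then compare dose, contact time, blood species and pre-wetting.

Next I'd suspect pH. Bioglass drives it up, while leftover acetic acid drives it down and makes chitosan more membrane-active. If you rinsed your pieces or used PBS, and they put dry ones into saline, that could explain the gap. Check too whether only theirs were sterilised. If the sponge itself is responsible, the fix is better neutralising and washing, or preconditioning the glass, during production.

Either number could also be an artefact. Shed glass fines scatter light and would inflate theirs, which a harder second spin fixes. Chitosan can also bind released hemoglobin, which would make yours falsely low.

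The quickest check is to soak an unrinsed piece from the lot, sterilised as theirs was, in saline and in PBS for three hours at 37 °C, and look at pH and cloudiness. Then run their protocol beside yours in triplicate on the same blood. Include a sponge without blood, and a sponge in dilute lysate to check hemoglobin recovery. Add a 24 hour set with its own controls to see whether your low value holds. If their method gives about 9% in your hands, change one difference at a time. If it stays low, ask them to repeat on fresh pieces, and get their retained samples back.

Until then, take the 9% seriously, as it exceeds the usual 5% limit and their conditions may be closer to how the sponge will be used. Email them today, before any leftover pieces are discarded.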